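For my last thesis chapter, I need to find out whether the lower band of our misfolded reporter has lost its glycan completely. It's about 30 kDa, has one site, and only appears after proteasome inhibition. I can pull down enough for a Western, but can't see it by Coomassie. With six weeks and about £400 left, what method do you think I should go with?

I'd compare PNGase F and Endo H digests by Western, which suits your material and should cost roughly £280. Your lower band may well be reporter deglycosylated by cytosolic NGLY1. PNGase F removes the whole glycan, while Endo H leaves one GlcNAc, which can visibly slow a protein this small.

Denature a pulldown from inhibited cells in 0.5% SDS with 40 mM DTT, split it three ways, and add the appropriate reaction buffers and 1% NP-40. Incubate with 1 µl Endo H, PNGase F or water for two hours at 37°C. Run adjacent, lightly loaded lanes in that order on a long 12% gel, using a conformation-specific secondary if antibody light chain interferes.

The upper band should collapse with both enzymes, confirming digestion. If the lower band drops too, it still carries glycan. No shift is inconclusive, since a lone GlcNAc resists PNGase F. If the Endo H product runs reproducibly above the PNGase F product, compare your untreated lower band with both. Matching PNGase F supports no sugar, while matching Endo H suggests one GlcNAc. Without that gap, your gel cannot tell them apart.

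To show that it lost a glycan rather than never receiving one, spend the remainder on Z-VAD-FMK, which inhibits NGLY1. Add 30 to 50 µM an hour before and during proteasome inhibition. Loss of the lower band with gain of the upper supports complete removal by NGLY1. Borrow Q-VD-OPh as a caspase control if you can. If the band persists, consider failed translocation, skipped glycosylation, clipping or ENGase cleavage.

Three repeats should fit into a month. Mass spectrometry could identify residual GlcNAc directly, but is a gamble with your yield and budget.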